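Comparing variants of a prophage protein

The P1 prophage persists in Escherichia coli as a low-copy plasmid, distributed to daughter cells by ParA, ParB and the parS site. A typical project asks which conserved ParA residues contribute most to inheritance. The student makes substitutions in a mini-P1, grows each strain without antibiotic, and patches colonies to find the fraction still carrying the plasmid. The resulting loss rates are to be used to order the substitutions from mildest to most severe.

These rates are insufficient, because partition genes expressed beside their centromere can support good inheritance despite substantial defects. A constitutive promoter need not expose them. Also place each complete parAB operon on a separate, compatible low-copy vector, and follow a parS plasmid lacking partition and killing genes. Set expression so that wild type fully stabilizes it, select only for the vector, and divide each mutant's loss rate by wild type's. Empty vector gives the ceiling. This ranks alleles without estimating natural loss. The evidence comes from mini-F, so compare both layouts to check that differences widen in P1.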